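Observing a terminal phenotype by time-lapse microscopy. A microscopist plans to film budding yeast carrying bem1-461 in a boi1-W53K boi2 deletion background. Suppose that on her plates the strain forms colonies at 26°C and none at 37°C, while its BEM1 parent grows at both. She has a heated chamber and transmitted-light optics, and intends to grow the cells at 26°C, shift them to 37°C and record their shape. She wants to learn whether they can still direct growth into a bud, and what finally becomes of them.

Shift the cells to 37°C as planned, because that is a temperature at which this very strain has been seen to fail. Observed failure is the proper basis for choosing any restrictive temperature.

The customary shift goes wrong when failure at 37°C is merely assumed. In budding yeast deleted for both BOI1 and BOI2, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. Those alleles should be studied at 35°C, since filming them at the higher temperature could record growing cells in place of a terminal phenotype. The microscopist's genotype looks similar because it involves both BOI genes. Her conditional allele, however, is in BEM1, and her plates already show that 37°C prevents colony formation. She has no reason to borrow the temperature used for the boi1 alleles.

The procedure is the ordinary one.

1. Grow the mutant and its BEM1 parent at 26°C until both are dividing actively.
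2. Mount the cells in growth medium and record their starting shapes.
3. Raise the chamber to 37°C, confirm the temperature at the sample, and note the time of the shift.
4. Image several fields at regular intervals, continuing long enough to follow individual cells to their end.
5. Film the parent under the same heating and illumination, so that damage from the setup is not attributed to the mutation.
6. For each cell, record whether growth goes into a bud or spreads over the whole cell, and whether the cell stays intact.

At 37°C this mutant grows in a largely unpolarized way and then lyses, so the recording should cover both the change in shape and the later loss of integrity. Cells that keep enlarging for a time are displaying the defect, and their enlargement does not mean that the heat has failed to act. Run the experiment at 37°C and report what is seen there as the terminal phenotype.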